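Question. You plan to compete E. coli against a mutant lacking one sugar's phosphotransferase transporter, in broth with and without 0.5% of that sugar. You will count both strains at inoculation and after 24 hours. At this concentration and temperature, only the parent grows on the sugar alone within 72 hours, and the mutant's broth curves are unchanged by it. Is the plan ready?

Model answer. Unequal inocula are no worry, because starting counts are taken. Disabling a single route can understate its value if another takes over, as when memory-impaired rats still solve a maze, possibly by the look or feel of its arms. Thus E. coli lacking the transporter genes sorAM can still use sorbose, probably through other importers, and the reductase gene sorE is the better target there.

A substitute importer can hide a nutritional benefit only if it feeds the mutant. This mutant gains nothing from the sugar, either alone or in broth, under the intended conditions.

Run the plan with the transporter deletion. Divide the final mutant-to-parent ratio by the starting ratio, and compare that index between the two media.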